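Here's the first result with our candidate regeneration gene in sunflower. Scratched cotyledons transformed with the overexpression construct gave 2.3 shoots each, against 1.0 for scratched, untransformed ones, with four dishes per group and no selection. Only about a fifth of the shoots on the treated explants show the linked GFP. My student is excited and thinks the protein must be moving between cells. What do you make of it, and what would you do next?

It doesn't yet show movement, or that the gene works. Your control lacks Agrobacterium as well as the gene. Inoculation often reduces regeneration, but in wounded immature camelina embryos it can roughly double it, so check whether sunflower does likewise. Without selection, mostly GFP-negative shoots are expected. The extra ones could also reflect silenced GFP, dish variation or a hormone signal from transformed cells.

- Repeat with a GFP-only vector in the same strain, plus mock-inoculated and uninoculated groups, all scratched, randomising explants and scoring blind. Use six to eight dishes per group in three runs, treating dishes as replicates.
- Count positive and negative shoots separately, and test the negatives by PCR, with a vir control for residual bacteria.

If GFP alone matches your construct, the procedure explains the gain. If truly untransformed shoots still increase over that control, you have a useful effect on neighbouring cells. Only then would I test movement, using a tagged protein alongside an immobile marker.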